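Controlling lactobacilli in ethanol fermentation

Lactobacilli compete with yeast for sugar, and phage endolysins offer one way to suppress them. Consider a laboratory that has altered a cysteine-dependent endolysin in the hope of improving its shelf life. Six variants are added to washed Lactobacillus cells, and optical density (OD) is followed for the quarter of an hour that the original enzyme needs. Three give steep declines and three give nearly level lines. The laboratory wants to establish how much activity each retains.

A suspension loses turbidity mainly when its cells burst, which can happen well after the enzyme starts cutting their walls. The trace is therefore often sigmoidal, with a plateau, a fall and a second plateau. The delay may reflect a need for damage to accumulate, although this is unproven. An impaired variant can remain on the first plateau for over an hour and still go on to kill about as well as its parent. Early slopes would score it as inactive.

The most important decision is thus the length of the run. Record for at least three hours, and continue if curves have not leveled off. Support for that figure is narrow, and some endolysins have no long lag, so shorten later runs once the slowest variant has been seen to finish.

Start at an OD near 0.6 and use equal enzyme concentrations, since dose affects the delay. Read every minute, or faster at first for quick enzymes, and shake briefly every five minutes. Carry enzyme-free cells in every buffer. Include parallel wells with 10 mM dithiothreitol, remembering that improvement does not prove the enzyme was oxidized.

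Correct for control decay and fit:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

A1 and A2 are the upper and lower plateaus, t0 is the midpoint, and τ sets the width. Tabulate the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), beside the parent's values. For an immediate decline, measure the steepest slope directly and mark the lag unresolved. Do not rely on fits to unfinished curves. Report a level trace as no lysis within the stated time and dose.

Finally, examine the uncorrected traces, because correction can create apparent differences in final OD. Plate treated and untreated cells at about one and three hours. The earlier count exposes a kinetic defect, while the later one shows whether killing catches up.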